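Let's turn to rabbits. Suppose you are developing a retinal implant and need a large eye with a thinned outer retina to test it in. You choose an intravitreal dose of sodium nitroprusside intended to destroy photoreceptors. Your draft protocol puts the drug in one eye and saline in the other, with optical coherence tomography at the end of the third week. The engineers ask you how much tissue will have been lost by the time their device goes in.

A quick answer from comparing the two eyes could make the retina sound healthier than it is. Imagine both outer retinas start at 100 micrometers. One drops to 60 and the other to 80. Divide, and you announce 25 percent thinning when the true loss is 40.

Why would the saline eye shrink? In ground squirrels, damaging doses of nitroprusside can injure the opposite eye. The evidence is slim, the mechanism is unknown, and I can't tell you whether rabbits do the same. So you build an experiment that will tell you.

First, and this matters most, keep some rabbits entirely free of the drug. Pick them at random, balance age and season, and give them saline in both eyes. Leave room in the treated group for animals that don't respond.

Second, scan every eye before you inject it. Come back on days 1, 3, 7, 14, and 21. In squirrels, you wait until day 14 to read thinning because the layers are distorted at first. Use your early scans to check that timing in rabbits.

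Third, collect volumes and follow several registered spots, since one slice can miss a patch of damage. Someone who doesn't know the treatments should measure thickness, outline lesions, and score the outer bands.

Now the arithmetic. Divide each eye's later thickness by its own starting thickness, and take that from one. That's its loss. Average the losses in the drug eyes and subtract the average for the saline-only rabbits, counting each rabbit once. Give the engineers that number.

Finally, do the same sum for the treated rabbits' other eyes, and count how many have lesions. Those eyes are a result in their own right. You can't skip this by leaving them uninjected, which may not protect them, or by borrowing a correction factor, because none exists.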